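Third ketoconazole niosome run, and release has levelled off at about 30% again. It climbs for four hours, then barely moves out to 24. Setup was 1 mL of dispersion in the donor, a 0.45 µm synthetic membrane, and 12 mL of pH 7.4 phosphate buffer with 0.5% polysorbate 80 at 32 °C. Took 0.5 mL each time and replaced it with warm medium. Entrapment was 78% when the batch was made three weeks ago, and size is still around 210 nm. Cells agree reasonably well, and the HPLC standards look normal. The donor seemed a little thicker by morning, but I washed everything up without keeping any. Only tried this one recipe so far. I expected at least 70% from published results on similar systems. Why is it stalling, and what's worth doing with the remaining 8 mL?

My first suspect is a saturated receptor. Ketoconazole is barely soluble at pH 7.4, 0.5% polysorbate may not be enough, and each sample renews only 4% of the medium. Next, you may be seeing mostly free drug, since 22% unentrapped is close to your plateau and the vesicles may hold the rest. Third, the thicker donor suggests drying or membrane fouling.

Before using more batch, shake excess ketoconazole in your medium at 32 °C for 24 hours, filter and assay. A result near your plateau concentration points to saturation. You want 12 mL to dissolve at least three times the whole dose, preferably ten. Also spend 1 mL rechecking content and entrapment and looking for crystals under a microscope, since unchanged size doesn't exclude them.

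Then use about 4.5 mL on three conditions in duplicate, all with sealed donors: your usual setup, complete receptor replacement at four hours, and a 0.25 mL dose. If replacement restarts release, use the smaller dose or a better medium, such as pH 5 buffer with polysorbate, after checking solubility. If sealing alone helps, it was drying.

This time, extract donors and membranes separately with methanol. A heavily loaded membrane calls for trying regenerated cellulose. If the drug stays in the donor despite good sink conditions, 30% is probably real for this recipe, and the published 70% may reflect different compositions or media.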